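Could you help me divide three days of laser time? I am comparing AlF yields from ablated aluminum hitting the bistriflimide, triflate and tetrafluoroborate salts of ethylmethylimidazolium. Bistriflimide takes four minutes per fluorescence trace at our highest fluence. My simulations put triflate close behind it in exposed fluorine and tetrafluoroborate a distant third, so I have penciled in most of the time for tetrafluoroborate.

Your signal arises when aluminum extracts fluorine and the AlF escapes intact, so anion chemistry can overwhelm differences in exposure. Give most of your time to triflate.

Assume signal ratios to bistriflimide of r = 0.9–1.3 for tetrafluoroborate and 0.07–0.10 for triflate. Multiply your four minutes by 1/r if signal shot noise limits you, or 1/r² if background does. Tetrafluoroborate needs only minutes, while triflate at 0.07 needs about one hour or fourteen hours, respectively.

These ratios have limited support, so first check them by alternating each salt with bistriflimide at your highest fluence.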